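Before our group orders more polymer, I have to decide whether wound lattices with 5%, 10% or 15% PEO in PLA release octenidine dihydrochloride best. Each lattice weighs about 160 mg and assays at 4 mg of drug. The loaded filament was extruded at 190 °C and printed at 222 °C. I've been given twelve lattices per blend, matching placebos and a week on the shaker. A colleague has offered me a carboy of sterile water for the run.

I'll use some of that water for a comparison arm, but I shouldn't rank the blends by it. Printing this hot can sharply reduce octenidine's water solubility while sparing its antimicrobial effect. All three curves could sit near zero even if one lattice can surrender most of its drug.

So my first job is to heat spare powder through both stages, 190 °C for the extrusion time and about five minutes at 222 °C. Then I'll see how much dissolves at 37 °C in my main medium, 20 g Tween 20 per 980 g water. The volume must be at least three times the load divided by that solubility. With 4 mg per lattice, 20 mL is enough only if I find 0.6 mg/mL or more.

I'll split the lattices among Tween, water and DMEM, reading at 280 nm against matched standards and placebos, then extract what remains. DMEM matters because surfactant probably flatters delivery to a wound. Support for the heating effect is still sparse, so I'll check heated against fresh powder in water too.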